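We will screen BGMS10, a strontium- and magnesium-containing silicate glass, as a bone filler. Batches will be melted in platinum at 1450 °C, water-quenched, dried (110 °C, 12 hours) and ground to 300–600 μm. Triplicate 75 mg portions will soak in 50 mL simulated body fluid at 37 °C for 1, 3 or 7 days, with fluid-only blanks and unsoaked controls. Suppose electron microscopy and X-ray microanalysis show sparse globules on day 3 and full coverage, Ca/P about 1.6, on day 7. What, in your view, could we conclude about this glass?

A bioactive silicate glass exchanges cations with the surrounding fluid and develops a silica-rich surface, on which calcium phosphate nucleates as globules that merge and mature towards apatite. Crystallisation can slow this process, so could preparing the granules have altered the glass? That would require time above its glass transition, at roughly 600 °C or more. Water quenching crosses that range quickly, drying at 110 °C is far too cool, and coarse grinding simply fractures the material. The granules should therefore represent the intended amorphous glass.

Sparse globules on day 3, followed by full coverage on day 7, fit the expected reaction sequence, and a Ca/P ratio of about 1.6 is close to hydroxyapatite's 1.67. The unsoaked controls show the starting surface, while the fluid-only blanks check for spontaneous precipitation.

I would conclude that BGMS10 is bioactive in this in vitro sense, beginning to deposit calcium phosphate by three days and forming a continuous apatite-like layer within a week. That justifies taking it forward to cell testing as a candidate bone filler.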